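When several things are detected as one, there seem to be fewer of them, and each seems to do more.

Physiologists use tiny spontaneous signals in fly muscle to measure the effect of one transmitter vesicle. At overactive synapses these signals are inflated, probably by simultaneous releases. They remain inflated even after blockers remove the obviously giant events.

Cell biologists count fluorescent dots to measure parkin arriving at damaged mitochondria. In some cells the protein crowds into a couple of large dots, so the count barely changes when less arrives. Neither a discrete signal nor a discrete dot need be a single unit.

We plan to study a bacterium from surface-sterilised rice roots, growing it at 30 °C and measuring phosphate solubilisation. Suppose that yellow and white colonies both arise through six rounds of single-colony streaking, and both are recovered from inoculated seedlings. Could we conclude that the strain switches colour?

That inference gives each colony one ancestor, but repeating a separation achieves little against groups that withstand it. The colony is our signal or dot, and restreaking, like the blockers, may remove only the obvious composites. Two bacteria could be credited to one versatile strain.

Recurrence alone therefore cannot establish switching. Soybean nodule bacteria can stay associated through streaking and plant passage, probably by clumping. Whether these rice bacteria do so needs testing. Give one colony five minutes of maximum-speed vortexing in buffered sodium deoxycholate, using a detergent-free control to check that both types survive. Dilution-plate and follow several descendants of each colour. A separated mixture should yield genetically distinct lines that breed true. Until then, report two colony types with purity unresolved.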